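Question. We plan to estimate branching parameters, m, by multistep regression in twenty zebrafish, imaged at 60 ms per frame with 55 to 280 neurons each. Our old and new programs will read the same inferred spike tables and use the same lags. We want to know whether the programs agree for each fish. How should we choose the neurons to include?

Model answer. Errors in spike inference are no obstacle, since both programs receive the same spikes.

The uneven neuron counts resemble a more serious problem, in which an incidental difference shifts a score. Heat-set protein gels, for example, can seem to have weak networks, probably because heating enlarges trapped air bubbles. Likewise, summing a small, fixed set of neurons into slow frames lowers estimated m, making sparsely recorded animals seem further from criticality.

To create a false difference, though, the count must differ between the things compared. Here each recording is compared with itself. A fish with 55 neurons may well have its m underestimated, but two equivalent programs will return the same underestimate.

Include every recorded neuron. Run both programs on each table, subtract the paired estimates, and investigate any discrepancy beyond the numerical tolerance of the fit.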